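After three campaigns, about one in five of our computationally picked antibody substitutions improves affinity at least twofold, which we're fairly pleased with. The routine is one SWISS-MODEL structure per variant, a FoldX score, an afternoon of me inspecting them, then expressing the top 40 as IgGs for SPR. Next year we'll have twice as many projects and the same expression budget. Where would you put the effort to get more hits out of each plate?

I'd put the effort into a cheap experimental screen before IgG production. One in five is already good for computational picks, and better scoring alone is unlikely to double it.

Make 100 to 200 candidates per project as Fabs in E. coli or a cell-free system, rank crude samples by off-rate on SPR or BLI, and convert only the best 15 to 20. Off-rate doesn't depend on concentration, so you can skip purification. Include the parent on every plate, and pilot with known hits and misses to check recovery and cost. You will miss on-rate gains, and very slow dissociation is hard to rank. For very tight parents, or thousands of candidates, yeast display with deep sequencing is the better investment.

If that screen would eat the same budget, use two rounds of IgGs per project, with about 14 singles followed by six combinations or alternatives at winning positions. Gains at separate sites are often roughly additive.

Meanwhile, mine your three campaigns to see whether FoldX rank, burial or substitution type predicted success. If the top 20 held most hits, halving the list costs little. I'd also try mutations made on one repaired parent structure, averaging five FoldX runs, because differences between separate SWISS-MODEL builds can swamp a substitution's effect.

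FoldX's accuracy can also depend on the model builder, and averaging can't remove errors that all the models share. So rebuild the parents and measured variants in Rosetta from the same templates, 10 to 20 models each, then repair, score with FoldX and average. A gain isn't guaranteed, so compare all three routes against SPR within each of two campaigns and confirm the winner on the third.

Keep the afternoon of inspection, but record your calls beforehand so you learn whether it helps.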